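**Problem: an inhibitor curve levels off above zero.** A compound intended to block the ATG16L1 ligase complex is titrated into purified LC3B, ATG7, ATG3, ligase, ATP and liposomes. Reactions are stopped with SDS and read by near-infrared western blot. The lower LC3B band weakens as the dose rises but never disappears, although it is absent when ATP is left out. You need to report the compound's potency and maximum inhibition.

**Possible cause:** The remaining signal may include AMPylated LC3B, a soluble product of ATG7 and ATP that can co-migrate with LC3B-II. Blocking the ligase does not stop its formation, whereas omitting ATP removes both species. Its abundance in ATG16L1 reactions is uncertain, so measure it in yours.

**Remedy:**

1. Repeat the titration with precleared proteins and controls missing ATG3, liposomes or ATP.
2. Before adding SDS, centrifuge at approximately 180,000 × g for 30 minutes. Verify liposome recovery with a lipid tracer.
3. Take off the entire supernatant at once, match the fractions' final volumes and blot equal portions.
4. Confirm that detection is linear and comparable for both LC3B forms, or use Coomassie.
5. Refit using **% lipidated = 100 × lower pellet band / summed LC3B from both fractions**.

**Interpretation:** A soluble lower band that persists without ATG3 indicates the intermediate. A lower pellet band above control levels indicates incomplete inhibition. Do not subtract the plateau as a constant, because the intermediate may accumulate as inhibition increases.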